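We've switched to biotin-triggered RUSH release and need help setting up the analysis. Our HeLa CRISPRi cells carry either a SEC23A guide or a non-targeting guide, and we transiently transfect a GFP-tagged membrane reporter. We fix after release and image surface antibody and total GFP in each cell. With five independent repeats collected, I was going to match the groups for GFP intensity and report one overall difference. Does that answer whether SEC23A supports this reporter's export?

Matching still averages lightly loaded cells, where SEC23B probably compensates, with the heavily loaded minority, where inhibition can be roughly threefold greater. A real defect could look negligible.

Keep your healthy bright cells and sort both groups into shared low, medium and high GFP classes, initially cutting high at each repeat's control 80th percentile. Score transport as surface/total after background subtraction. Present 100 × (1 − SEC23A-guide median / control median) for each class, designating high as the main outcome in advance. The pattern is unconfirmed for your reporter, so check whether the two transport curves diverge as GFP increases.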